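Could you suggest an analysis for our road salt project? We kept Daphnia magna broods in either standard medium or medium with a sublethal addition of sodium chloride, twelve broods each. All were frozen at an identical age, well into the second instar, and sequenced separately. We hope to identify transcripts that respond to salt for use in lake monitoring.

Establish each brood's molt sub-stage first, using expression clusters and kkv and nvd1, which rise toward premolt. If salted broods lag, ordinary molt genes will masquerade as salt indicators despite identical ages.

Contrast treatments only inside sub-stages where both are replicated. Then use the first principal component of the markers' variance-stabilized counts as a phase score, confirm that the groups overlap, and test whether `~ phase + salt` improves on `~ phase`.

This approach comes from D. pulex, so check both markers across an instar in your D. magna, with and without salt.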